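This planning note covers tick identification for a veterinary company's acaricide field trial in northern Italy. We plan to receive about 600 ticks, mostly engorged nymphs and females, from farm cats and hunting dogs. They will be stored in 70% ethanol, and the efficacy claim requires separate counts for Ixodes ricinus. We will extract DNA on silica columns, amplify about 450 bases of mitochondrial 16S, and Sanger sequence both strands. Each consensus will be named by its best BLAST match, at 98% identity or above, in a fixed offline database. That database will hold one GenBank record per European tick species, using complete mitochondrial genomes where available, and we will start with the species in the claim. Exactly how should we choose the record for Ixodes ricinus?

The natural choice is the RefSeq mitochondrial genome, so let's see how it could let us down. Host blood shouldn't matter with tick-selective primers, ethanol preserves a target this short, and reading both strands handles most sequencing errors. None of those affects which record we want.

Completeness is less reassuring than it sounds, though. We compare only 450 bases, and a whole genome guarantees neither a correctly identified tick nor a typical haplotype. Our cutoff allows 450 × 0.02 = 9 differences, and an unusual reference could use up much of that allowance, leaving ordinary I. ricinus unnamed.

Would taking the best match rescue us? Not necessarily. Haplotypes labelled I. inopinatus lie very close to I. ricinus, and mitochondrial sequence doesn't reliably separate the two. With one record per species, an atypical reference could send our ticks to that neighbour while still passing 98%. Nothing in our plan would flag this, and it would alter the very count the claim depends on.

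So we should choose on the amplified region itself. We download the I. ricinus records spanning it, including Italian material, trim them to the region between the primers, and align them with I. inopinatus, I. persulcatus, I. gibbosus and I. hexagonus. We discard candidates with ambiguous bases or outside the main I. ricinus cluster. Then we take the record with the smallest average distance to independently submitted members of that cluster, breaking ties by a vouchered adult first and genome completeness second, and fix its accession and version.

I'm fairly confident this will name the great majority correctly, and the RefSeq genome may well qualify. Before freezing the database, we should run the other aligned records through it. If credible I. ricinus sequences fail or switch species, we amend the protocol to allow additional reference haplotypes.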